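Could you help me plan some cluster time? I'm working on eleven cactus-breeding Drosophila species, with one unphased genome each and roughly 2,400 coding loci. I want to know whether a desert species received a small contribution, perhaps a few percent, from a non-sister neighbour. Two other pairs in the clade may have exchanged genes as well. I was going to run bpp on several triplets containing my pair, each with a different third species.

Book time for all eleven species, at several days per run. With data like yours, a weak event's verdict can reverse when the species or the other modelled events change. Every triplet can support something that the whole clade rejects.

1. Divide the loci randomly into halves, and use the same priors everywhere.
2. On one half, fit three, about five and eleven species. Fit the larger sets with and without the other exchanges, always retaining the lineages involved, even if the middle set has to grow.
3. Read your event's Bayes factor as support above 100, rejection at 0.01 or below, and inconclusive otherwise.
4. If all runs give one decisive verdict, confirm it on the reserved half and report it, though a bias common to all would go unseen.
5. Otherwise, report the event as unresolved, since these runs can't say which is correct or why.

The follow-ups for an unresolved event are unproven, so spend computer time before sequencing money. Try ancestral branches and an unsampled donor with the desert fly's closest relatives included, and then consider several phased individuals per species.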